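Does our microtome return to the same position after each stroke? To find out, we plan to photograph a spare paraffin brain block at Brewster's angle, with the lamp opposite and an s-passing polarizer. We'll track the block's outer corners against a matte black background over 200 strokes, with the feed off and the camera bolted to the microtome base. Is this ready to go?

Best answer. Camera movement could mimic a positioning error, but your rigid mount addresses that.

Imaging by surface reflection can hide differences within a material, probably because the glare overwhelms them. In brain blocks, the exact angle leaves weak anatomy beneath knife marks. Anyone segmenting tissue should offset the lamp a few degrees, short of revealing buried structures.

Your brain may well look faint too, but none of it enters your measurement. You are locating the edge of reflective wax against black, and gray/white contrast cannot move that edge. Keep the exact Brewster geometry, record your 200 strokes, and report the scatter in corner position.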